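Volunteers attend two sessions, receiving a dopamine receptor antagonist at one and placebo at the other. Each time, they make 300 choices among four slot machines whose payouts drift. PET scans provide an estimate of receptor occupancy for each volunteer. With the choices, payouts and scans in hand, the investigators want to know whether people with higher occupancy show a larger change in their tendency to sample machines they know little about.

The occupancy analysis depends on separating exploration from perseveration. People repeat choices from several trials back regardless of reward, and recently chosen machines are also the least uncertain. A model with a bonus for only the previous choice therefore reads older repetition as uncertainty avoidance. If the drug weakens both repetition and exploration, the two changes can cancel in the estimate. The remedy is to model the whole choice history.

First, track each machine's expected payout μ with a Kalman filter.

Second, start a choice trace H at zero in each session, and update every machine after each choice:

H_i ← H_i + α(1[i was chosen] − H_i).

The rate α lies between 0 and 1. Small values give long memory, and α = 1 gives the previous-choice bonus.

Third, let U_i count the distinct other machines sampled since i was last chosen, assigning untried machines the maximum of 3.

Fourth, predict each choice from the values held before it:

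P(i) ∝ exp[β(μ_i + φU_i + ρH_i)],

where β is inverse temperature, φ is directed exploration and ρ is perseveration strength.

Fifth, estimate hierarchical drug shifts on β, φ, ρ and logit α. Both trace parameters need shifts because a drug may alter either the strength or the duration of repetition.

Sixth, cross-validate within each condition, crossing trace or previous-choice bonus with count or Kalman uncertainty. The count can fit as well or better, although the evidence for preferring it is modest. Regress choices on lagged choices and rewards, too. Choice effects beyond lag one support the trace, whereas α near 1 in both conditions permits the simpler model.

Finally, check parameter recovery, including that simulated shifts in only ρ or α do not return as shifts in φ. Then relate individual φ shifts to occupancy, carrying their uncertainty forward. Evidence on how much the trace changes drug estimates is thin, so report the relationship under all four models, noting that φ's units depend on the bonus.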